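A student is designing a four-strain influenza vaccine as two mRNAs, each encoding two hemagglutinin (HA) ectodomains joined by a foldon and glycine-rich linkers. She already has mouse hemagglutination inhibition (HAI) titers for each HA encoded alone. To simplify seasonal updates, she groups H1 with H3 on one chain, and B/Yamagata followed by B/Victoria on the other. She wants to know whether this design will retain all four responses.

**1. Which response is most at risk, and why?**

B/Victoria is most at risk because another antigen precedes it. An upstream domain, even another B HA, can weaken its HAI response. B HA may need a free, correctly processed N-terminus, although that explanation is untested.

**2. Should she add foldons, lengthen the linkers or rearrange the chains?**

She should rearrange them so that each B HA directly follows its own signal peptide, for example B/Victoria then H3, and B/Yamagata then H1. Influenza A HAs remain immunogenic downstream. Repeated foldons are acceptable, but the penalty can persist despite flanking foldons and long linkers. Any later antigen belongs at the C-terminus, since placing it first can weaken both B and its neighbor.

**3. How can she verify the redesign?**

Support comes only from mice and one B/Victoria strain, so she should confirm full-length secretion and immunize alongside the separately encoded HAs. For every strain, she calculates d as the fusion group's mean log2 HAI titer minus the control's, then reports the ratio 2^d with its confidence interval.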